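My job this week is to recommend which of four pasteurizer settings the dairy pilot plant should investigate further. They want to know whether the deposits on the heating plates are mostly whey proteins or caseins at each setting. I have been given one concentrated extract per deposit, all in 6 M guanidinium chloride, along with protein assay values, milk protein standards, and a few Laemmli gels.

Any recommendation rests on telling those bands apart, and a routine run could blur them, since guanidinium throws SDS out of solution and spoils stacking. My first instinct is to desalt, but readable lanes should be achievable despite the precipitate.

An equal volume of water takes each extract to 3 M and halves its protein concentration. Keeping that molarity identical across samples, I will balance the loads, mix 16 µL with 4 µL of 5× Laemmli buffer, boil, and load immediately.

I must stay by the tank at 80 V until the wells have clouded and the dye has crossed into the stacker. By then enough protein should be beyond the reach of my pipette. With the leads unplugged, I will flush out the solid and swap in fresh running buffer, then finish and stain with Coomassie.

This handling has had little testing, and selective loss could mislead the plant. I will run the milk standards with and without guanidinium, spaced well apart. If they agree and my lanes are even, I can compare patterns. If problems persist, I will precipitate with ethanol.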